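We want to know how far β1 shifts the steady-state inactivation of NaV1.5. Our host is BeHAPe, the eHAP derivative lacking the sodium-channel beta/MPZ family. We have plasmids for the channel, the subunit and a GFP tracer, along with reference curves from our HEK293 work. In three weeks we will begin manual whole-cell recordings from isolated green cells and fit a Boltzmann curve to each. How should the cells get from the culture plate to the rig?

Start conditioned medium now. Grow the cells to confluence in IMDM with 10% serum, culture them another week, filter the medium at 0.22 µm and store it at 4°C.

The need follows from how each curve arises. A curve requires a gigaohm seal, and a seal requires smooth membrane. BeHAPe membranes bleb in fresh medium and under shear, so the HEK293 habit of resuspending and triturating can leave nothing sealable. Expressing β1 does not cure this.

Both triggers must therefore go. Lift the cells with Versene 24 hours after transfection, then wash and resuspend them in conditioned medium. You still need single cells, so pass them immediately through 10 µm nylon mesh, whose pores are about one cell wide, and pipette sparingly. Plate sparsely in conditioned medium and record 12–16 hours later.

Finally, morphology lasts only about 30 minutes in bath solution, so prepare several dishes and transfer them singly. Expect partial relief. The evidence is qualitative and from one laboratory, so estimate your yield in a pilot session.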